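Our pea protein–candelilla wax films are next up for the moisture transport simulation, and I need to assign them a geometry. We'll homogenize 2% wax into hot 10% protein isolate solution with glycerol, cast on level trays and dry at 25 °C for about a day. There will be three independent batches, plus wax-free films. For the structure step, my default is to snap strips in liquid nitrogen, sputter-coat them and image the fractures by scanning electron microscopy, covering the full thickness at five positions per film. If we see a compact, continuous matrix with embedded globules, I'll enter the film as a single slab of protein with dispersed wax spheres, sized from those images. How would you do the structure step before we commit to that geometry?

For a slab with dispersed spheres to be right, I need a continuous protein phase, globules that really are wax, and roughly even wax content from top to bottom. Full-thickness fractures from three batches will show continuity, cracks and pores well. The other two conditions depend on recognizing wax, and a coated fracture mainly shows topography.

Pea isolate can leave rounded, undissolved particles, and air bubbles leave cavities resembling pulled-out droplets. The wax-free films help here, since extra globules in the wax films would probably be wax. But that would only tell me that some wax is inside, leaving open where the rest went.

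Could it move? Candelilla solidifies as the solution cools, which limits coalescence, but it remains buoyant. Assuming a density difference of 50 kg/m³ and a viscosity of 50 mPa·s, a 5 µm particle rises about 50 µm per hour, and a 10 µm particle about 200 µm. That matters in a wet layer a millimetre or two deep that dries over a day. Fine droplets or early gelation could prevent it, but neither is established.

Would I see the result? A strong gradient of large globules should show, but a thin wax-rich skin could pass for the edge of a compact matrix, with plenty of globules beneath it. My criterion would then be met by the wrong structure. Wax at roughly a sixth of the solids or less impedes moisture modestly as spheres, whereas a continuous skin acts in series and could dominate the resistance.

So I need chemical contrast before choosing. I'll keep the electron microscopy and add Raman maps of uncoated cross-sections and both faces from each batch, using pure wax and the wax-free films as references. I'll enter a single slab only if the wax is discrete and evenly distributed, and otherwise use the layer or gradient the maps show.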